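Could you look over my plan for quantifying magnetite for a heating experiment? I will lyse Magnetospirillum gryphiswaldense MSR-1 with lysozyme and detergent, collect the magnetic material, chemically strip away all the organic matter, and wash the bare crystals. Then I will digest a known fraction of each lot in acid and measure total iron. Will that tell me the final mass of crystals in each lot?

Yes, it will. Iron can misrepresent yield when whole cells stay with the magnetosomes, as they do after incomplete enzymatic lysis even with extensive washing. Your chemical stripping destroys those cells, and the washes remove what it dissolves. Any clumping of the bare crystals will not hide iron from the acid.

Take a representative fraction, digest it completely, and read it against iron standards and a reagent blank. Scale up to the whole lot, divide by 0.724, the mass fraction of iron in magnetite, and report that as your crystal mass.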